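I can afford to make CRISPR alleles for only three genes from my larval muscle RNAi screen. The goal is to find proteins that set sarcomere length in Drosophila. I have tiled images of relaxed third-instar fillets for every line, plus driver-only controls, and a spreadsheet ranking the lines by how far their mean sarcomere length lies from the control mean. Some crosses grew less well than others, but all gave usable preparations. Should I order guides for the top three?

Rebuild the ranking before ordering. Poorly growing lines may lead it simply because smaller third instars have shorter sarcomeres. That artefact can approach a true effect, which may be only 1–1.5 µm.

1. Set aside animals carrying Tubby, which shortens sarcomeres independently of your target.
2. In consistently pinned fillets, trace the full length of VL3 and measure its sarcomeres.
3. Inspect how those lengths covary within each line. Other groups have had mixed results, so rely on your own slopes.
4. Before reranking, define a fibre-length window shared with controls, such as 400–500 µm. Collect new larvae for lines that barely overlap instead of extrapolating.
5. Rank on larval averages inside the window, noting exclusions and checking length balance. Cross-check with a regression that includes genotype, fibre length and batch.

Before discarding a candidate that drops, compare its body mass and both rankings. Short fibres in a normal-weight larva could mean hypercontraction, which the window can hide.

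Finally, test crawling, as reduced contraction can elongate sarcomeres indirectly. Favour genes whose effects persist at equal fibre length without an obvious locomotor explanation.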